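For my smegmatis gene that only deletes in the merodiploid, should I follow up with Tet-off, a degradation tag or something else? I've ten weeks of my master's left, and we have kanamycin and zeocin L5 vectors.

Start with an L5 swap, using the vectors you have. A gene that only deletes in a merodiploid can still be dispensable, because a viable mutant may be hard to recover by allelic exchange.

In your confirmed deletion strain, replace the resident copy with equal amounts of the other marker's vector, either empty or carrying the gene. Select only for the incoming marker and wait for slow growers. Patch for loss of the old marker, as double integrants occur, and confirm gene loss by PCR and Southern blot.

If both swap about equally well, the gene is dispensable on that medium and you have a null to characterise and complement. Many true swaps with the gene and almost none without is strong evidence of essentiality for your thesis. Sequence any rare nulls for suppressors.

If it looks essential, or neither vector swaps in, I'd use CRISPRi, because it needs only one oligo cloning step and can give you a depletion phenotype in three to four weeks. The standard smegmatis plasmid, pLJR962, is a kanamycin L5 vector, so borrow or order it today.

1. Design three guides targeting the non-template strand with strong Sth1 PAMs, plus a non-targeting control.
2. Transform wild type, where attB is free, and spot dilutions with and without 100 ng/ml anhydrotetracycline, protected from light.
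3. Take the best two guides into growth curves, viable counts, microscopy and qPCR. Dilute into fresh inducer if growth continues, since depletion takes several generations.

CRISPRi also silences downstream genes, so in an operon, add rescue with a guide-resistant copy.

Tet-off is the better choice if the parts are already in your lab, since you can swap it straight in, though leakiness may hide the phenotype. I'd skip the degradation tag, which needs too much optimisation for ten weeks. Keep the last two for writing.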